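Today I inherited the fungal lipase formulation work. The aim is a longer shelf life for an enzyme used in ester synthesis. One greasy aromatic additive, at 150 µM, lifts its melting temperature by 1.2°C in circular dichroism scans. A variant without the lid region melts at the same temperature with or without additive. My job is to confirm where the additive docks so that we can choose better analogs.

The lid is what catches my eye, because lipase lids have a hydrophobic face that meets oil. Many greasy molecules might cling there. A plain detergent could add a degree or two and lose that effect in the lidless variant, so I cannot yet claim a docking site.

My priority is to put 150 µM CHAPS, well short of micelle formation, on both proteins. I cannot predict the outcome. The same detergent may stabilize one enzyme and destabilize another, and the literature is mixed, so I need to see how far and which way ours moves.

I'll hold protein near 7.5 µM and keep buffer and solvent constant across vehicle, additive, CHAPS, and a known reversible inhibitor. Another sample will contain additive plus saturating inhibitor. Further stabilization there would suggest contact outside the inhibitor's pocket, though it would not show specificity. For each condition, I'll subtract the matched reference melting temperature and estimate the error from replicates. If additive and CHAPS track together, the scans leave the question open.

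The other essential is a binding curve that levels off. I'll use surface plasmon resonance, halving the concentration stepwise from about 200 µM if the additive stays dissolved, with the inhibitor confirming that the surface works. The fit of response to concentration is R = Rmax × C/(Kd + C). My single-site ceiling is the immobilized lipase response multiplied by additive mass over lipase mass. Climbing past that without a plateau would indicate nonspecific or very weak binding.

Next comes titration calorimetry for stoichiometry, with dilution heats removed. Tiny heats won't exclude weak binding, since a sigmoid needs protein well above Kd.

Only saturation, believable stoichiometry, and agreement between constructs will let me name the lid. If the additive resembles CHAPS and never saturates, I'll record a lid-dependent interaction with no evidence of a specific site in this range.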